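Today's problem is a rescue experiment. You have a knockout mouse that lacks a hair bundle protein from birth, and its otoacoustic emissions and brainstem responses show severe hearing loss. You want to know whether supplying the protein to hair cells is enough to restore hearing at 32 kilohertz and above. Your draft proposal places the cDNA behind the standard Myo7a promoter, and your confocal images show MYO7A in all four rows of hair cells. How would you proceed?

Swap that promoter for a driver that reaches basal outer hair cells. Those cells amplify high frequencies, and the standard Myo7a fragment is practically silent in them. It copies the canonical isoform, which means strong expression in inner hair cells and only weak expression even in apical outer hair cells. Your images look uniform because the antibody also recognizes other isoforms, probably including one that starts farther downstream.

Think about what would follow if you kept it. High-frequency hearing would stay poor, and you might conclude that the protein is also needed outside hair cells, when you had never supplied it to the relevant ones.

Instead, put a floxed stop between CAG and your cDNA, finish with polyA, and activate it early with Atoh1-Cre. That is a conventional choice, so verify it, including any expression in supporting cells, which would complicate your claim. In neonates and again at the hearing test age, count positive inner and outer hair cells in each turn, holding microscope settings constant and normalizing intensity to MYO6. Only when basal outer hair cells express can you interpret a failed rescue.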